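Can a dose that works for one subject give a false answer for another? Neuroscientists label scattered neurons by using a little driver vector to activate a fluorescent partner. The hippocampal recipe leaves Purkinje cells largely unlit, although much more driver labels some, probably because their activation threshold is higher.

Parasitologists use a drug plus detergent to empty the cytosol from malaria parasites, and assign what remains to organelles. For unknown reasons, some cytosolic proteins need more drug to escape than the usual marker does, and so get misassigned.

The shared pattern is that falling short of a threshold is mistaken for being unable to respond.

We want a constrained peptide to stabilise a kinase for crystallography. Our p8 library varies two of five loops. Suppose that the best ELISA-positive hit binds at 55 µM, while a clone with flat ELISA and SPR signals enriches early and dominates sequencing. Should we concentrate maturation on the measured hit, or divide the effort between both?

| Role | Neurons | Parasites | Phage |
|---|---|---|---|
| Test | Dilute driver | Low drug dose | ELISA and SPR |
| Passes | Hippocampal cell | Usual marker | Measured hit |
| May be misjudged | Purkinje cell | Retained protein | Dominant clone |

Panning with many peptide copies probably captures weaker binding than these assays report, so concentrating effort could sacrifice the best parent. How often is unknown. Fast growth also produces abundance, and there may be no practical dose that settles the matter.

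Keep both, therefore, and challenge the dominant phage with the confirmed peptide. Select its single-position NNK variants, cysteines excepted, for two rounds with and without kinase. If the outcome depends on kinase, randomise its three untouched loops separately on p8, preserving the original two, and take only improved clones to p3.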